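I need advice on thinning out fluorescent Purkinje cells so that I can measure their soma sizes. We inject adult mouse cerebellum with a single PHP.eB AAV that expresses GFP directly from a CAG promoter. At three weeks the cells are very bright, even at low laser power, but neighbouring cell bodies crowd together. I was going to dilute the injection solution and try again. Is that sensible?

Go ahead and dilute the virus, trying perhaps threefold, tenfold and thirtyfold at your usual volume and expression time. Diluting everything is risky when a TRE-Flpe driver must switch on a separate tTA amplifier, because activation is nonlinear and the required ratio varies greatly between cell types. Your single CAG-GFP vector expresses directly, so it has no such switch or ratio. Expect fewer and somewhat dimmer cells as the dose falls, and choose the dilution that separates the somata while leaving their outlines clear.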